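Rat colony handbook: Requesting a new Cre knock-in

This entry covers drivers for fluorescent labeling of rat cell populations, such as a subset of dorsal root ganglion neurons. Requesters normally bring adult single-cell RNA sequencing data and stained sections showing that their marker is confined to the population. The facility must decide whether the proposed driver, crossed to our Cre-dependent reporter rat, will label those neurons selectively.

1. Tabulate the marker's expression in oocytes, zygotes, each cleavage stage, morulae, blastocysts, and implanting and early post-implantation embryos. Recombination is inherited, so adult staining, or even a clean direct reporter, cannot predict it.

2. Keep every stage in its own column, because averaging hides short pulses. Mouse Tnfrsf17 (BCMA), specific to antibody-secreting cells in adults, is transcribed at four to eight cells and is off in blastocysts. That pulse probably explains why constitutive BCMA-Cre labels the entire mouse.

3. Record stages without rat data as unknown. Mouse data can raise a warning, but timing may differ between species.

4. If early transcripts appear, request a direct reporter, or consider adult-induced CreERT2 with uninduced controls. Transcripts do not prove that recombination will occur, but no safe level is known.

5. Examine blood, liver and ganglia in the first reporter litter, including Cre-negative siblings. Broad fluorescence confined to carriers suggests embryonic activity. Fluorescence without inherited Cre suggests parental germline recombination or maternal carryover.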